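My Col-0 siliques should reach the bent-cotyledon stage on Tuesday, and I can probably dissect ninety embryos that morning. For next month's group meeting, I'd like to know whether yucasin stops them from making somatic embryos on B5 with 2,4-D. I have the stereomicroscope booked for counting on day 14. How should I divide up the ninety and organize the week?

Anything I put on yucasin on Tuesday can be expected to die, and dead explants would give me an empty count that only looks like a block. Embryos spared until Wednesday survive well enough to assay.

So thirty get yucasin on Tuesday, thirty get induction medium alone until Wednesday and then the same dose, and thirty get matched DMSO throughout. All move to fresh plates on Wednesday. I'll count the living next Tuesday and on day 14, marking any zero without confirmed survival as inconclusive. If only Tuesday's yucasin group dies, I'll present Wednesday's against DMSO.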